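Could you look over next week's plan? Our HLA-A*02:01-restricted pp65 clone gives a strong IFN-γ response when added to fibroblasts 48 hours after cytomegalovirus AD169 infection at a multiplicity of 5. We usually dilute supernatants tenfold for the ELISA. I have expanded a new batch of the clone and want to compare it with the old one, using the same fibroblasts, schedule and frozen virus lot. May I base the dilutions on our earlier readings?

Yes. Earlier readings become misleading when you carry them from AD169 to a clinical-like strain. With TB40-BAC4, this response can vanish when T cells are added at 48 hours, even after IFN-γ treatment, probably because a smaller pp65 supply lets US11 alone suppress presentation. Labs differ on that, and other designs can give responses, so a strain change would need your own pilot. You are using the same AD169 lot, however, so antigen supply and evasion are unchanged.

Infect as before, and test both T cell batches side by side at equal viable cell numbers and after equal rest. Give each batch uninfected, peptide-loaded and infected targets in triplicate. Dilute the stimulated supernatants tenfold, with a fivefold and a twentyfold dilution in case the new batch differs, and use values that fall on the standard curve.

Compare the corrected concentrations and (infected − uninfected) / (peptide-loaded − uninfected). Provided the old batch behaves as usual, you can read a reproducible difference as a difference between the T cell batches.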